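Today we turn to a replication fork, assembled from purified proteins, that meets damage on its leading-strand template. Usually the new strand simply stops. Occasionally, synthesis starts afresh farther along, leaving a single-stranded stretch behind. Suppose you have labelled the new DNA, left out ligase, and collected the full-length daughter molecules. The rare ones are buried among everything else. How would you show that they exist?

Most people would cut just past the lesion and keep whatever resists. Unfortunately, lagging-strand daughters can survive cleavage 20 nucleotides downstream. Nor does demonstrating duplex DNA farther along help, because they have that too. Re-priming gaps can run beyond 85 nucleotides, so distribute three different sites between about 20 and 85. Add enzymes successively, nearest first, and inspect the surviving nascent strands in a denaturing second dimension. Stop when Okazaki fragments disappear while stalled and restart strands remain. You will lose short gaps, and because the distances come from one system, you should check them this way in yours.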